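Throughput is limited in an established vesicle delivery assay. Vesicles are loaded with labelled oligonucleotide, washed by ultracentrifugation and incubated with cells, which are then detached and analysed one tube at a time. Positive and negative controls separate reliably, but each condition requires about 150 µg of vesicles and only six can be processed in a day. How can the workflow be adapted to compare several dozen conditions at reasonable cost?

Move the assay to 96-well plates and test whether you can drop the wash. Small pellets recover poorly, so ultracentrifugation probably accounts for much of the 150 µg requirement. Unconjugated oligonucleotide enters many cells inefficiently, so load in about 20 µL of cell-compatible medium and add the mixture directly. Subtract the fluorescence of wells given the same total oligonucleotide and buffer without vesicles.

Seed 10,000 to 20,000 cells per well and titrate the positive control from about 0.5 to 10 µg per well, choosing a dose below saturation. Loading 10 to 20 µg per condition should then often cover triplicates. Where only dose, time or cell type varies, load one batch and split it.

If free oligonucleotide masks the difference, or you need the loaded dose, use a 96-well filter plate packed with size-exclusion resin such as Sepharose CL-2B, or small spin columns. A 100 kDa ultrafiltration plate is simpler, but can lose vesicles and retain oligonucleotide aggregates. Check either with oligonucleotide put through the loading procedure without vesicles, and measure recovered fluorescence so that losses aren't mistaken for poor delivery.

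Detach cells in the plate and use a cytometer with a plate loader, recording median fluorescence from a few thousand live cells. Automated imaging is a good alternative, and better for separating surface signal from uptake. Include untreated cells, oligonucleotide alone, an unloaded mixture and the positive control on every plate.

Run six familiar conditions in both formats first. If the controls still separate and the ranking holds, screen the rest and confirm the best few with the original assay, adding a functional readout if cytosolic delivery matters.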